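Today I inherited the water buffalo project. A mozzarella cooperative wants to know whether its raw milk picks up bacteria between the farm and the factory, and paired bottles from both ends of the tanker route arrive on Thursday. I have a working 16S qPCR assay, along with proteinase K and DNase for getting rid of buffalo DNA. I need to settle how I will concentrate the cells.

Milk's casein comes down with its bacteria, so an untreated sample will give me cells locked in a clot. That matters because my next step relies on proteinase K, and residual casein probably gets in its way.

Could I just dissolve the clot with EDTA afterward? It would save reagent, and I could make the calcium arithmetic look fine. But binding capacity doesn't tell me what a short soak does to packed protein. With cow's milk I would expect that shortcut to add around 1.6–2 cycles, leaving three to four times less signal.

So each 45 mL gets 3 mL of 0.5 M EDTA at pH 8.0 and 2 mL TE up front. Only then will I spin, at 13,000 × g for 20 minutes at 4 °C. Farm and factory bottles must be handled identically, or I could blame the tanker for my own pipetting.

Support is slim even for cows, and buffalo milk is richer in casein. I'll first run replicate portions both ways, inspect the pellets, and include blanks and diluted templates.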